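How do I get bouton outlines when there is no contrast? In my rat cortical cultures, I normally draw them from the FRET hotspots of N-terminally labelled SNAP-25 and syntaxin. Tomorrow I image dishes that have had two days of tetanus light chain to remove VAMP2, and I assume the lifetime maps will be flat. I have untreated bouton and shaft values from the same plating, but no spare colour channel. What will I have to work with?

Best answer: Your hotspots should still be there. Without VAMP2, the cis complexes left by fusion disappear and shafts drop to near background. Your two labelled SNAREs nevertheless remain together in boutons, probably as binary complexes that the active zone promotes.

For a rough forecast, take your untreated bouton value minus the adjacent shaft value. Silenced boutons should land around there or slightly higher, typically a little above a tenth bound. Lower your display range accordingly, check the level in your first dish, and do not mistake those spots for continuing release.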